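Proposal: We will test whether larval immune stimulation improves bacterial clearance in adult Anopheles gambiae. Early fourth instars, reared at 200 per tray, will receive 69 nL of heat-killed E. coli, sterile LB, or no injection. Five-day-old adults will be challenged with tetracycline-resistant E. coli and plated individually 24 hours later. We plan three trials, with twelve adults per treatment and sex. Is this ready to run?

Review: The obvious objection is that the needle wound might itself stimulate immunity, but your LB group covers that.

My concern is that a dead material stands in for a living one, with a long interval before the measurement. A living stimulus can maintain itself, whereas a dead one can be digested and removed. If a late effect depends on continued stimulation, the substitution takes away the very thing under test.

Here the killed cells must influence an animal that will pupate, emerge and age five days before its challenge. They probably don't last long enough. Your three groups are likely to look alike, and you would wrongly conclude that larval exposure cannot improve adult clearance.

In this mosquito, heat-killed E. coli injected into larvae gives adults essentially no protection, while live E. coli or undegradable beads lower adult loads by roughly 60% or more. The evidence is narrow, so persistence remains a likely explanation and not a proven one.

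Please revise before starting. Make live, tetracycline-sensitive E. coli the main treatment, so that survivors from the larval injection cannot grow on your tetracycline challenge plates. Adjust an overnight culture to an OD600 of about 5 and inject 69 nL, aiming for 34,000 colony-forming units and plating each inoculum to confirm the dose. Keep your three existing groups for comparison, and add 1 µm carboxylate-modified microspheres at 0.2% solids in PBS, which test whether a lasting stimulus is enough without infection.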